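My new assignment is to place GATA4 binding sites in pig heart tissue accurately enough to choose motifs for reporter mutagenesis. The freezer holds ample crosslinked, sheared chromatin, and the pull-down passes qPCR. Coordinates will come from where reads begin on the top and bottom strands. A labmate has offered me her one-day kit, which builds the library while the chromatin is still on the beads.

If her kit uses Tn5, I should decline. Tagmenting on beads sounds sharper, yet it gives poorer positions than ligation. Top and bottom read starts land on both sides of the protein, probably because Tn5 holds cut pieces together through washing. Inserts can also skew longer. Extra enzyme helps little, and the 9 bp correction cannot unmix strands.

I want my adapters on the original shear points. After confirming that the fragments are short, I will elute the ChIP, undo the crosslinks, purify, end-repair, A-tail, ligate with T4 DNA ligase and index. Cleanup must discard dimers but retain small inserts, and sequencing will be paired-end.

The evidence covers few factors, so I will run a pilot. At strong, isolated motifs, after background subtraction, I will calculate (forward ends left + reverse ends right)/(all ends in the window). Near 1 means clean separation, and 0.5 means complete mixing.

Each site is then (forward mode + reverse mode)/2. Motifs closer together than my measured positional error stay unresolved.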